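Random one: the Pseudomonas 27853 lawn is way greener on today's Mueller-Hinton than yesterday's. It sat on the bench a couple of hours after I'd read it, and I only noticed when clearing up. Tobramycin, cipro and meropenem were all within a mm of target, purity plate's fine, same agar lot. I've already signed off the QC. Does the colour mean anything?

No, the colour is harmless and your QC sign-off stands. ATCC 27853 normally makes blue pyocyanin and yellow-green pyoverdine, and a couple of extra hours on the bench is the likeliest reason it looks greener. Pigment keeps building up and diffusing in a mature lawn, and pyocyanin turns from colourless to blue as it oxidises, so lifting the lid to read the plate can deepen the colour too.

Small differences in incubation time or lawn density also change the shade from day to day. Pigment isn't an acceptance criterion, and three zones within a millimetre of target, with a clean purity plate, tell you that the test worked.

There's nothing to repeat or record, and the patient results from that run can go out as usual. If you're curious, photograph tomorrow's plate when you read it and again two hours later, and you'll probably see it darken. Just keep to the measurements from the proper reading time, since zone edges can creep while a plate sits out.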